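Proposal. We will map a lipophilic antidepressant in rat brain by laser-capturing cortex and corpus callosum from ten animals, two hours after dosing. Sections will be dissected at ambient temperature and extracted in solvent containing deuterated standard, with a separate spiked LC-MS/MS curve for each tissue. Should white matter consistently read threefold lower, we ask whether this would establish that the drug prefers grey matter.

Review. The inference compares two unlike materials using standards introduced only after the samples have been cut and collected. Such standards cannot tell how much analyte has already gone or remains trapped. A material that surrenders less will seem to contain less, however many times it is measured.

Myelin-rich callosum might surrender a smaller share than cortex, making an even distribution look like a preference. Microdissection can under-measure drug unequally enough to invert the ranking of lung and lung lesions, probably through instability or poor extraction. Whether brain regions behave similarly, and in which direction, needs checking. As written, the result would establish only that drug reaches both.

Please reference each region to conventional homogenates from the same rats. Section one hemisphere, and hand-dissect cortex and carefully trimmed callosum from the other, matching the anatomy as closely as possible. For each region, divide the laser-capture values by the geometric mean of the per-rat capture-to-homogenate ratios. A real preference should survive that correction, with the uncertainty in both factors included.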